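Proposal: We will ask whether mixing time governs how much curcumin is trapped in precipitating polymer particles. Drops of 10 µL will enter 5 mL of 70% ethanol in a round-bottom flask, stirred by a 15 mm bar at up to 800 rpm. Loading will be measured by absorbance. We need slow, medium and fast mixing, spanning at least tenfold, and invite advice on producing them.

Review: The independent variable here is the product of two things, the motion of the bath and the arrival of the feed. It is easy to overlook the second. A little downward speed probably carries an addition into currents that it would otherwise be slow to join.

If the authors dispense at the surface and rely on the stirrer, going from 200 to 800 rpm will span only about threefold. Loading might then seem insensitive to mixing merely because mixing had barely changed.

I recommend building the range from release height and speed jointly. At 400 rpm and up to their maximum, a 3.5 cm fall is worth a five- to eightfold reduction in time, against three- to fivefold for doubled speed. At 200 rpm it offers no reduction. Likely candidates are surface feed at 400 rpm for slow, 3.5 cm at 400 rpm for medium, and 3.5 cm at 800 rpm for fast. The authors should confirm these on a grid of three clamped heights and three speeds, with four filmed indicator drops each, and plot loading against the measured times.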